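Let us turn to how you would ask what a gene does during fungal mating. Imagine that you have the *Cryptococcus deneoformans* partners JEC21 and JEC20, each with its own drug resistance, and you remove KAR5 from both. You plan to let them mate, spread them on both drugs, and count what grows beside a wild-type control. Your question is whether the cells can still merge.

Look at the joined cells before you interpret any plate. Give one parent a fluorescent label, put mutant and wild-type crosses on V8 together, and wait 24 hours. Then take about 100 tube-joined pairs from each and ask what fraction glow on both sides. Why bother? This mutant cross gives only around a third of the usual colonies, yet its joined cells merge about as readily as wild type. Where those colonies go remains an open question. So reserve the words "fusion defect" for crosses in which the label spreads less often.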